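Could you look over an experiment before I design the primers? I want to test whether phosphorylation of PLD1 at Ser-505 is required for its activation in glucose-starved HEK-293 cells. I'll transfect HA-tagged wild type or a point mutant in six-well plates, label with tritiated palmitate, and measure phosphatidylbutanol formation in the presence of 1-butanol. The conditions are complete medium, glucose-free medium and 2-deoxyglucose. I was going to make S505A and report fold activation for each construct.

An inactive enzyme gives the same flat response to starvation as an active enzyme that has lost its regulatory site. Fold activation hides the difference, so your mutant must keep its unstimulated activity. Alanine at Ser-505 appears to abolish that activity, although the evidence is only informal.

Make S505Q instead. It blocks phosphorylation by AMPK, has basal activity close to wild type in HEK-293 cells, and responds to neither glucose removal nor 2-deoxyglucose.

1. Sequence the entire construct to exclude unintended changes.
2. Transfect empty vector, wild type and S505Q side by side, with parallel wells for an HA blot. Adjust the DNA amounts until the two proteins are equally expressed.
3. Measure phosphatidylbutanol in complete medium. Subtract the empty-vector value, which includes the cells' own PLD activity, and confirm that S505Q is close to wild type. Your interpretation depends most on this comparison.
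4. Immunoprecipitate PLD1 from fed and starved cells, and confirm that the mutant lacks Ser-505 phosphorylation.
5. Assay both treatments, subtracting the vector value for each condition. Expect glucose removal to roughly double wild-type activity. Report the basal and stimulated activities as well as their ratio.

If you go on to other serines, return to alanine and run the same basal check. Even Ser-558, which is in the same loop but is not an AMPK target, tolerates it.

Why would alanine kill the enzyme at 505? The cause isn't known. The position might need a polar side chain, but that is a guess, and poor expression or a stray second mutation could also account for it. You could check by assaying independent, fully sequenced S505A clones at matched expression.

Your experiment doesn't need that answer. Use S505Q, and conclude that phosphorylation is required if the mutant keeps basal activity while losing both phosphorylation and stimulation.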